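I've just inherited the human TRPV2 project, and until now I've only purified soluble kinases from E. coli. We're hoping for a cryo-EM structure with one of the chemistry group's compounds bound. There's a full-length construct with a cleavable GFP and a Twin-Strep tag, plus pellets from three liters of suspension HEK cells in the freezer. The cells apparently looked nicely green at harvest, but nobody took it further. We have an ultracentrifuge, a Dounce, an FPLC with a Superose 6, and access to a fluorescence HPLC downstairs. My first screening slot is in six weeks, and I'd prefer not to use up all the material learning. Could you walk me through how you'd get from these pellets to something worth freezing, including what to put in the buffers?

Start with pellet from 50 mL of culture. Compare 1% LMNG/0.1% CHS, 1% DDM/0.1% CHS and 1% GDN extracts by GFP fluorescence SEC, choosing the sharpest tetramer peak.

Then Dounce one liter's pellet in 50 mM HEPES pH 8, 150 mM NaCl, 1 mM TCEP and protease inhibitors, keeping everything cold. Add your detergent for two hours, then spin at 100,000 g for 45 minutes. Bind to Strep-Tactin XT, wash, and elute with 50 mM biotin, keeping 0.02% GDN in every buffer after extraction. Cleave overnight and run the Superose 6.

Concentrate to 2 to 4 mg/mL (100 kDa cutoff). Add saturating compound 30 minutes before freezing, keeping DMSO below 1%. Aim to finish by week three, leaving time to try nanodiscs if it's unstable.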